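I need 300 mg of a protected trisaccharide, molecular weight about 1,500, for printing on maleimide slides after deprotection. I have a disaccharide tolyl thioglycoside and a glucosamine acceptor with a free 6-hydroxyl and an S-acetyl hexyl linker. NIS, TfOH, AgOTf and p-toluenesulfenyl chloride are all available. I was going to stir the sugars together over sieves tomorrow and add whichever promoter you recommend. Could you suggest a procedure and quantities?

Keep the acceptor out of the flask until the donor has consumed the promoter. Your linker is a thioester, and its distance from the hydroxyl does not protect it. With the sugars premixed, either of your promoter systems can give barely any trisaccharide, probably by attacking the linker sulfur. Activating the donor separately can lift that to roughly 70%.

For quantities, divide target mass by molecular weight and by fractional yield. Assuming 50% for an untried pair gives 0.40 mmol of acceptor, which calls for 0.44 mmol of donor. Run the following at one-tenth scale first and recalculate from what you isolate.

1. Dissolve the donor in dry dichloromethane to 0.1 M, stir with activated 4 Å sieves for half an hour, and cool to −78 °C.
2. Introduce AgOTf (3 equivalents relative to donor) in 1:1 ether/dichloromethane straight into the solution. Stir for five minutes.
3. Measure in 1.0 equivalent of p-toluenesulfenyl chloride with a microsyringe. Do not add extra, because it would still be there when the linker arrives.
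4. Watch for the color to fade within seconds and for the donor spot to leave the TLC, normally inside ten minutes. If either remains, stop and examine reagent quality.
5. Now run 0.9 equivalent of acceptor in dichloromethane slowly down the cold glass.
6. Let the bath reach −20 °C over an hour. When no acceptor remains, add diisopropylethylamine and filter through Celite.
7. Purify, obtain a mass spectrum, and look for S-acetyl resonances near 2.3 ppm in proton NMR and 195 ppm in carbon NMR. Loss of acceptor alone does not establish coupling.

This advice rests on few substrates, so let your pilot decide. Should the activated donor decompose while waiting, move to an imidate or put the sulfur on after glycosylation.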